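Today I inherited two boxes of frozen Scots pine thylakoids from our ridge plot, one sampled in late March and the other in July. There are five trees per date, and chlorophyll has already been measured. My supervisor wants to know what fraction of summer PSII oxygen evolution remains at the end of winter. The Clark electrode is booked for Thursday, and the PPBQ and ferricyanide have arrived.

A quick run in air-saturated buffer could tell me, wrongly, that March PSII is dead. Pine thylakoids take up oxygen in the light despite both acceptors, enough to reverse a spring trace and cut a summer one short. No dark correction catches that.

So I must starve the uptake of oxygen. For every sample, I will purge the chamber to zero with nitrogen, add thylakoids in darkness, and purge to zero again, since they carry oxygen in. I will then seal, illuminate immediately and calculate my March-to-July ratio from the early net slopes.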